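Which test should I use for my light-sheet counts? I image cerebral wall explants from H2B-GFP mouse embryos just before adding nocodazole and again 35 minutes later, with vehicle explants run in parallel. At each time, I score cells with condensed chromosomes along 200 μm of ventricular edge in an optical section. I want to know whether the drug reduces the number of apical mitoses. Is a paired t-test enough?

Adjust the counts before testing. Brief nocodazole exposure can thin the wall and stretch its ventricular edge about 1.2–1.3-fold, pushing roughly 20% of mitoses out of your 200 μm window. Pairing cannot fix that.

In both stacks, trace the curved edge between the same recognizable features. Calculate s = (drug after/before length) / (vehicle after/before length), and multiply each post-drug density by s. Then compare changes between groups, including the uncertainty in s, before concluding anything about mitosis. Not every lab sees this stretching, so let your stacks decide.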